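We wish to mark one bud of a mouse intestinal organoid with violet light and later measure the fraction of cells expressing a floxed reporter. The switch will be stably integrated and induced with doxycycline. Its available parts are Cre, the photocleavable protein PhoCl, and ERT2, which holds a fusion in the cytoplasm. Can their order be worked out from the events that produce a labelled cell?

Labelling requires Cre to lose every anchor. If each PhoCl separates independently with probability p, anchoring both ends frees p², whereas one junction frees p. This may explain why flanked Cre can photoconvert without recombining, although the cause is unproven.

One ERT2 retains Cre poorly, so place two behind one junction: Cre-PhoCl-ERT2-linker-ERT2, keeping Cre full length with its N-terminus free.

Residual escape rises with expression. Therefore, start organoids near 50 nM doxycycline for just 24 hours, wash, and illuminate promptly. Confirm switching against induced, unlit organoids five to six days afterwards.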